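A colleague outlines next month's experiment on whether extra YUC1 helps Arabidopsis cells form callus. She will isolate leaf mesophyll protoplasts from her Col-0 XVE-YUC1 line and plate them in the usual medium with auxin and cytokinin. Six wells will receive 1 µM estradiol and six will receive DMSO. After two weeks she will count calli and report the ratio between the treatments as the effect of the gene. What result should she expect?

That ratio could make a helpful gene look inactive or inhibitory. This line forms callus more often than wild type without any estradiol, probably because leaky YUC1 expression supplies a little useful auxin. Her DMSO wells will therefore already contain the gain she is seeking. The line also beats wild type at 0.1 µM, but the advantage is gone at her chosen 1 µM.

She should add wild-type Col-0 protoplasts, give both genotypes 0, 0.1 and 1 µM estradiol with equal DMSO, and report the difference between genotypes at each dose.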